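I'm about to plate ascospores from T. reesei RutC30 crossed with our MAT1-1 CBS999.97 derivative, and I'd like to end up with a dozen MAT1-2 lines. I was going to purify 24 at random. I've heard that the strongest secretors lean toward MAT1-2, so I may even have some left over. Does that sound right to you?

Progeny counts come only from spores that survive, and a mutagenized, rearranged parent like RutC30 can leave unequal numbers of each type despite random picking. Expect roughly a quarter MAT1-2, so your 24 would give about six. The lean among strong secretors is enrichment over that low baseline. Size the job from the whole-population fraction: 12/0.25 means 48 viable isolates on average, and about 70 gives 95% assurance. Evidence for that fraction is limited, so type all 70 against both testers, recalculate it, and keep frozen spores for topping up.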